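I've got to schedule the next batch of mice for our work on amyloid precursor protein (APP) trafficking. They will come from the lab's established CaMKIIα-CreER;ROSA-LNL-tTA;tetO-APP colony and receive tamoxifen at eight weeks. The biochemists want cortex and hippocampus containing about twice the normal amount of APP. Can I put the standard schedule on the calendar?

People commonly choose a Cre-to-tTA converter by its reporter performance, which can mislead: ztTA reportedly does better with a reporter, yet gives no detectable cortical human APP from tetO-APP under CaMKIIα-CreER or Thy1-CreER. Our mice carry ROSA-LNL-tTA, though. With this driver at this age, it gives two to three times endogenous APP in both requested regions, which meets the need. I'll book the usual five daily intraperitoneal doses of freshly made tamoxifen at 180 mg/kg and collect tissue 14 days after the first.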